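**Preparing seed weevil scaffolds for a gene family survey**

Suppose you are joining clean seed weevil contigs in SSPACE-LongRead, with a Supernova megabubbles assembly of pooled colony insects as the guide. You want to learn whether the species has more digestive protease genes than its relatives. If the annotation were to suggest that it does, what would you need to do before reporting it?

**Suspect false copies first.** This workflow can duplicate most BUSCO genes and swell gene counts from clean contigs, as it does in one weevil species.

**Test the assembly.** Set aside scaffolds under 250 bp, then compare BUSCO duplication and length for contigs, guide and output. Keep the output if duplication remains low and length fits a k-mer estimate from one insect. Otherwise, map reads to an assembly carrying each suspect gene only once. Around double the depth of single-copy genes supports a real duplicate, which you should retain. Matching depth reveals a false copy without showing what produced it.

**Replace an inflated reference.** More scaffolding can improve the duplication score and still leave the extra sequence. Instead, assemble one insect, export as pseudohap2, and use one pseudo-haplotype on its own. Examine it for duplicated BUSCOs, half-depth stretches and excess length, and run Purge Haplotigs if these indicate leftover alleles. Repeat the examination after purging or scaffolding, then recount the proteases on the assembly that passes.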